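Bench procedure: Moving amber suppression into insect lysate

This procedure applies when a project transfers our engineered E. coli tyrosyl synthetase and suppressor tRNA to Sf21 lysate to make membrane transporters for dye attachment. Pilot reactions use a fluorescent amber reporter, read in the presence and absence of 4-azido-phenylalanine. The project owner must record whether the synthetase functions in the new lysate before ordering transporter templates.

1. Add a pilot reaction containing analogue and tRNA but no engineered synthetase. Tobacco BY-2 lysate makes reporter under these conditions, apparently using its own enzymes, so a requirement for analogue cannot prove that ours functions. Support for this is sparse and comes from tobacco alone, which is why Sf21 must be measured.

2. Replicate it beside the full reaction with purified enzyme, the analogue omission, a no-template blank and a reference lacking the amber codon. Using one lysate batch keeps them comparable.

3. Correct for the blank, subtract the enzyme-free signal from the full signal, and divide by the reference. Record the synthetase as functional only if this gain is consistently positive, because the lysate reaches the enzyme-free level unaided.

4. If both signals are near the reference, reduce tRNA or analogue and titrate enzyme upward from zero. Strong host activity can conceal a working enzyme.

5. Examine the product by mass spectrometry. Host charging may be acceptable for dye attachment, provided the analogue occurs only at the chosen position.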